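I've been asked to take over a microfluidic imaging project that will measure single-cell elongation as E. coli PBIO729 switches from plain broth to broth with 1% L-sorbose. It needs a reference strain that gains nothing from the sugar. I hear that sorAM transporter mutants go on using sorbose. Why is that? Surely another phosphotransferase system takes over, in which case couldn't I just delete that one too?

The behavior itself is solid: without sorAM, this strain grows on 1% sorbose alone and still benefits from it in broth. My explanation is shakier than I made it sound. Import by other systems is the best bet, but growth doesn't reveal the route. The leftover SorF and SorB subunits could instead be partnering with another system's membrane components. Picking a second transporter to delete would mean building my reference on a hunch.

Deleting the reductase gene sorE stops use without my having to resolve this, and spares growth on glucose and in LB. However, that mutant does worse in broth once 1% sorbose is added, perhaps from a buildup of phosphorylated sugar. I mustn't read its whole elongation deficit as missing food.

Before imaging, I'll run 72-hour minimal cultures with sorbose, glucose and no carbon. On the chip, I'll compare each strain with its own plain-broth channel and see whether any lower dose separates benefit from harm. I'll use the sorE mutant, reporting nutrition and sensitivity jointly wherever inhibition remains.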